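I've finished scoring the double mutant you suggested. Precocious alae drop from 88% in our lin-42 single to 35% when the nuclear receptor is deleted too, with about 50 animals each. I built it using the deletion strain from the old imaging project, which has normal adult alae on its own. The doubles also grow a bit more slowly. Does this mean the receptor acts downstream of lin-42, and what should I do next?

Not necessarily. The drop is well beyond sampling error and suggests that the receptor contributes to the precocious phenotype, but partial suppression fits a parallel pathway as well as a downstream one. Slower growth or the strain background, especially a leftover imaging reporter, could also produce it, so I would work in this order.

1. Rescore by developmental stage. If you scored by the clock, some doubles may not have finished the L3 molt, when precocious alae appear. Compare early to mid L4 animals matched by vulval shape and gonad position, including wild type and both singles. Score about 50 each, blind, on three days at one temperature, recording alae as absent, partial or complete. If the difference vanishes, it was staging. Check young adult doubles too, to confirm that they can make good alae.

2. Check the deletion strain's history. It may carry a leftover transgene, marker or unrelated mutation that normal adult alae would not reveal. Integrated multicopy scm::gfp or mlt-10::gfp can by itself remove most precocious alae in a lin-42 null, and might do so with your allele. Look for fluorescence in larvae and confirm that both alleles are homozygous in the double. Unless it is already clean, outcross about four times and rebuild without any reporter, keeping lin-42 single siblings as controls.

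3. Confirm that the receptor is responsible. Receptor RNAi in the unmarked lin-42 single is quickest and can run alongside the rescoring, although a negative result says little. An independent allele or rescue with a wild-type copy is stronger evidence.

4. Check whether both alleles are null. Several common lin-42 alleles leave some isoforms intact, so suppression could work through the remaining activity. If yours does, repeat with a deletion of the whole coding region.

5. If suppression holds, test the order. Follow receptor RNA or tagged protein in lin-42 mutants, and do the reverse, sampling about every two hours through L2 and L3 because lin-42 and many receptors oscillate. Earlier or higher receptor expression would support a downstream role. No change leaves parallel action or regulation of receptor activity open.

For now, you can say that the double shows fewer precocious alae.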